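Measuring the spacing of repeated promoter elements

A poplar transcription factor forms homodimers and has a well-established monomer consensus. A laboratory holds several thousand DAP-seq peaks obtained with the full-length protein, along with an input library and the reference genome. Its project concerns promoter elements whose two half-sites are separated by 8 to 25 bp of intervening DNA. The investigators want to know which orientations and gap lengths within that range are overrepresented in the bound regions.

Counting pairs of consensus matches assumes that each subunit reads DNA as it would alone. That assumption can fail when half-sites overlap or lie about 0–1 bp apart, because one half may then prefer quite different bases. Such arrangements call for motifs learned across the whole site. Here the smallest gap is 8 bp, so the halves are well separated and ordinary counting is suitable.

1. Extract windows of equal length around the peak summits, making them comfortably longer than the widest element. Remove duplicate windows so that no site is counted twice.

2. Locate every monomer consensus match on both strands, and record its position and direction.

3. Classify each pair as direct, inverted or everted. Define the gap as the number of bases between the two matches, and tally each orientation at every gap from 8 to 25 bp.

4. Build a background that preserves monomer abundance. One way is to reposition and reorient the matches at random within each window, keeping their number fixed. Repeat this many times and tally the pairs each time. This step matters most here, since bound regions rich in single sites will contain many accidental pairs.

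5. For each arrangement, calculate enrichment as the observed count divided by the mean background count. Use the spread of the randomized counts to judge significance, and correct for the 54 combinations tested.

6. Inspect the regions behind each enriched arrangement to make sure that they are not simply copies of one genomic repeat.

7. Report the enriched arrangements with their counts and the range of gaps examined. To establish that a favored element binds a dimer, compare it with a single-site probe in a gel shift.

The resulting table answers the laboratory's question, and no new dimer matrices are needed.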